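A cell bearing CD14 is readily dismissed as a monocyte. That rule serves in blood, but in human liver some true T cells carry CD14, probably acquired from neighbours, and discarding them understates the T cell response.

Dendritic cell markers mislead by inclusion. In mouse marrow grown with the factor FLT3L, they also select precursors, whose avid antigen uptake is then attributed to dendritic cells. In each case, a marker stops being exclusive when its surroundings change.

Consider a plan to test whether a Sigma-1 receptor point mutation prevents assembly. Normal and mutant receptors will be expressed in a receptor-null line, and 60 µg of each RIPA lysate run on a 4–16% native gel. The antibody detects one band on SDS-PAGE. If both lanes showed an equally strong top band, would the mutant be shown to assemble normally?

Identity here rests on one marker, vetted in another format, so whatever else it selects will inherit the target's name. Moving from denatured proteins to native complexes corresponds to moving from blood to liver. Because the antibody is used to include, the error runs as it does with dendritic cells: a defective mutant could be credited with assemblies it never makes.

At this load, the top band is probably non-specific. For unknown reasons it can be equally strong without any receptor, and it weakens when less is loaded. Matching top bands therefore establish nothing about assembly.

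Run the untransfected null line alongside, at 25 and 60 µg, and accept only regions missing from it. With normal receptor, verify that three hours of the antagonist BD-1047 at 2 µM transfers signal from the lower protomers (P) to the middle oligomers (O). Compare the two receptors by O/(O+P), with and without antagonist.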